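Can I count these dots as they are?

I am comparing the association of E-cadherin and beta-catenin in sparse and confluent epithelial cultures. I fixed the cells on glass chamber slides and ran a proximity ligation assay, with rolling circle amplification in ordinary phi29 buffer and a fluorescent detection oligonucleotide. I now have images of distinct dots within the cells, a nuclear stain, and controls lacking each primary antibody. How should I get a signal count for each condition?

Most people would set one threshold and count dots per cell, and that is right here. Counting becomes unreliable when products grow directly on streptavidin-coated glass, where ordinary buffer leaves faint, sprawling objects with several peaks. There, 15% PEG 4000 during amplification gives about one round spot per captured circle. Your products grew inside fixed cells, where PEG has no known benefit, although evidence is limited. Keep your buffer and images, set the threshold using your antibody controls, and compare dots per cell across independent cultures.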